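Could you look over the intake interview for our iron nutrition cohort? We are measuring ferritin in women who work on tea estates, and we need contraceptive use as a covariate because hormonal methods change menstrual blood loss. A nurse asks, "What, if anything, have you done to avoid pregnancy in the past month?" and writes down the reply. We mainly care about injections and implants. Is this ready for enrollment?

Have the nurse describe and ask about every unmentioned method with every woman, whatever her first reply. Even implants and injectables go unreported, and naming them can double their reported use in some settings, so your draft could label exposed women as unexposed. Modern gains can rival those for withdrawal and periodic abstinence when all methods count, and tend to exceed them when only each woman's most effective method counts. Findings vary, so pilot this locally. Keep the same month, record both answers separately, and check additions against insertion or injection dates.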